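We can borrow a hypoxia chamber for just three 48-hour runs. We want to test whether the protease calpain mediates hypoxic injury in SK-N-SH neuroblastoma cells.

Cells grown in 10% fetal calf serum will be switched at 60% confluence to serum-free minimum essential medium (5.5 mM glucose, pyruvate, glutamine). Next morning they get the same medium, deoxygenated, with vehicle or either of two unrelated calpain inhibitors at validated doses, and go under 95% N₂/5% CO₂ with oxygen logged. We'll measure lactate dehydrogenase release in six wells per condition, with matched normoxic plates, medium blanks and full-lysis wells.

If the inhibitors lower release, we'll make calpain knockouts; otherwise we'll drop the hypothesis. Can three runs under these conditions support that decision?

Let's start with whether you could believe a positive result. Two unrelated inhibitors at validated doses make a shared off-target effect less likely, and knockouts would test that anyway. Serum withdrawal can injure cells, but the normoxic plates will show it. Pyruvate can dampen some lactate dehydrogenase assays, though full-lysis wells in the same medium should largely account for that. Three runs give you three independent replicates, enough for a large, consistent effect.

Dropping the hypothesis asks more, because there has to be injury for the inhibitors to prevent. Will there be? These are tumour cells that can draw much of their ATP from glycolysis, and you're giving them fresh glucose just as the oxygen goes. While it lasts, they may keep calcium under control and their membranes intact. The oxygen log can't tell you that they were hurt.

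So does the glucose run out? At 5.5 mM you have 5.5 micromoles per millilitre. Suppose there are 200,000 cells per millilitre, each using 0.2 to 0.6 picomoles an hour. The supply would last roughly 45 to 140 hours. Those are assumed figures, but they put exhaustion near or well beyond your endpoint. If fuel lasts, injury depends on whether the cells spend ATP faster than glycolysis replaces it. That makes me look again at your night without serum. Making protein is expensive, and cells deprived of growth signals do less of it, so you may be lowering their needs just before you restrict their supply.

Starvation is a stress too, and thinking alone won't tell us the net result. What's been found experimentally in neuroblastoma cultures is that going serum-free can remove most hypoxic injury when glucose is available, while cells in full serum tend to show damage from about 48 hours. The energy explanation is tentative, the evidence is slim, and some other tumour cells do the reverse, so check yours.

I wouldn't spend three runs on the present plan. Make 10% serum your default, both overnight and in the deoxygenated medium, and put a serum-free set beside it in the first run. Subtract blanks of the matching medium, since serum carries lactate dehydrogenase. Then repeat twice whichever condition lifts vehicle release clearly above normoxia without killing everything. If both inhibitors reduce that excess, make the knockouts. Their failure counts against calpain only when there was real damage to prevent.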